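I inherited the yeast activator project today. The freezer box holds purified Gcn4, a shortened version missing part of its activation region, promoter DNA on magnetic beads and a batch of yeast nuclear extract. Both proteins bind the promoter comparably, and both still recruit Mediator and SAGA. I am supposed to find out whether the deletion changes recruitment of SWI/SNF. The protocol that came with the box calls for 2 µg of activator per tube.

Each band arises from coactivator that finds DNA-bound activator and stays through the washes. Extra activator can lower that yield, possibly because some leaves the DNA and competes from solution. Pre-binding below DNA capacity doesn't exclude this, so 2 µg might suit one protein and overload the other several-fold. The evidence is slim and may not extend to yeast, so I need my own curves.

I'll lock the assay conditions and carry both proteins through every step at twofold dilutions from 4 to about 0.06 µg, alongside activator-free beads. I'll probe Mediator, SAGA, a shared Gcn4 epitope and an activator-independent bead binder for loading. Each protein's working dose will be the lowest giving nearly its best Mediator signal over background, as long as SAGA recovers well too. If an extreme dose wins, I'll extend the range.

Then I'll compare three independent pulldowns at those doses on one gel, recording absolute SWI/SNF recovery and (SWI/SNF − activator-free signal) / Gcn4 left after washing. That isn't an affinity, and I'll check any difference at flanking doses and by chromatin immunoprecipitation.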